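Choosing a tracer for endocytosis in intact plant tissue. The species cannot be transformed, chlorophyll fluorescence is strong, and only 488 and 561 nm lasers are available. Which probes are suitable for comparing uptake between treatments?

FM1-43 is my first choice for green tissue. It needs no transformation, excites well at 488 nm and can be collected at about 540 to 610 nm, clear of most chlorophyll emission. Start with 2 to 5 µM for 5 to 10 minutes, rinse, and image at fixed times, such as 10, 20 and 40 minutes. Leaves usually need gentle infiltration.

The alternatives are:

1. FM4-64 is better established and preferable in roots. It excites at either wavelength, but its emission overlaps chlorophyll, so collect at about 580 to 640 nm and accept some signal loss.

2. Alexa Fluor 488 or 568 hydrazide suits fluid-phase uptake, although internal signal is weak against the bright apoplast. Both suit your lasers better than Lucifer yellow.

3. Small labelled dextrans, around 3 kDa, suit questions about larger cargo, but wall penetration can limit uptake.

Compare treatments using the ratio of intracellular to plasma membrane FM fluorescence, keeping cell type, depth and settings constant and treating plants as the replicates. Include unstained tissue for autofluorescence and an ice-cold control, which should show outlines with few internal spots. Exclude cut edges and cells that flood with dye, as these are damaged. Record a chlorophyll channel at 670 to 720 nm too, so you can mask chloroplasts before measuring.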